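A tube of mouse blood left on ice for two hours can lose most of its plasma arginine, probably because an enzyme keeps converting it to ornithine. The analysis then misrepresents what was circulating in the animal.

Refrigerated cattle blood also changes. Its neutrophils, short-lived white cells, begin dying within hours, so cells isolated in the evening mount a weaker antimicrobial response than they would have that morning. In both cases, material assumed to be resting is still active.

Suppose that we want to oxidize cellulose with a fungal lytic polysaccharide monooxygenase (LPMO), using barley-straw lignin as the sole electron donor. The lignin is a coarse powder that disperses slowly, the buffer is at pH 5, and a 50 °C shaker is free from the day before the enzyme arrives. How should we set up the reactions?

The spare day invites us to let ingredients stand together, and an unstabilised mixture can become something else before use. Here the slurry corresponds to the stored blood, although no common mechanism is known.

Soaking sounds helpful, since dissolved phenolics appear to carry electrons to the enzyme. Yet holding wheat-straw lignin with cellulose for a day at 50 °C can lower the oxidized sugar yield with nothing removed, and soaked, washed lignin may support only traces. If barley behaves similarly, we would underrate it. Laboratories report mixed results, so this needs testing.

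Keep the lignin dry until the enzyme arrives. Then combine buffer, 10 mg/mL lignin, 2% swollen cellulose and 25 mg enzyme per gram of cellulose in one session, and shake for 24 hours. Before allowing any soak, compare replicate soaked and fresh mixtures, giving both equal time with enzyme.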